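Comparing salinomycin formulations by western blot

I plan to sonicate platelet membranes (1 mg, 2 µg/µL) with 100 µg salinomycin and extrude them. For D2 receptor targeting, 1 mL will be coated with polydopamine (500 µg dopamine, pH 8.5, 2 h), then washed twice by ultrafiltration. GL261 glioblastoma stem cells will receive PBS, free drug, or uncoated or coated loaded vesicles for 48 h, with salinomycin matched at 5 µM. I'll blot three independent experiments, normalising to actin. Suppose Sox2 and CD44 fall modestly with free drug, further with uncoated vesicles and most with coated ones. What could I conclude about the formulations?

A coat made from dopamine raises the question of whether it could stimulate D2 receptors and shift the markers independently of salinomycin. Polymerisation oxidises and cyclises much of the dopamine, so the coat is unlikely to act like an equivalent dose of free agonist. Leftover monomer should also be limited. The starting concentration is roughly 3 mM, but polymerisation, two washes and dilution into culture would plausibly leave around a micromolar or less, and this oxidises readily in medium. Moreover, D2 stimulation would be expected to support stemness. It would tend to shrink the coated vesicles' advantage, so it cannot readily explain their giving the lowest Sox2 and CD44.

Another consideration is that platelet material contains actin, which could inflate the loading control and make both markers appear lower. To halve the ratios, however, it would have to contribute as much actin as the cells themselves. That is unlikely for isolated membranes when the cells are washed before lysis.

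The supposed result would support the straightforward ranking: at a matched 5 µM salinomycin over 48 hours, the vesicle formulation lowers these stemness-associated proteins more than free drug, and the polydopamine-coated formulation lowers them most. Improved drug delivery is the likeliest explanation. The ranking applies to the complete formulations and is consistent with D2 targeting, although assigning the extra effect to that receptor would require receptor blockade or knockdown, and claiming reduced self-renewal would require a functional assay such as sphere formation.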